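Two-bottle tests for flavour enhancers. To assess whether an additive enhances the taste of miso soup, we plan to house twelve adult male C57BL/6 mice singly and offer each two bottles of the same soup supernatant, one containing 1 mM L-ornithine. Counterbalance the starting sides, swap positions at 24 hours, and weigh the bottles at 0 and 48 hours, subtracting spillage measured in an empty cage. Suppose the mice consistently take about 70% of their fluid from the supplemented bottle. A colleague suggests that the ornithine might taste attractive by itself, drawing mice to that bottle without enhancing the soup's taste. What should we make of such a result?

A consistent 70% share, with sides balanced and spillage subtracted, shows that ornithine makes the soup more acceptable. The question is whether it does so by contributing an attractive taste of its own.

That would require 1 mM ornithine to be appealing enough to win more than two to one against an already palatable liquid. Miso soup contains roughly 100 to 200 mM salt and many millimolar free amino acids, including glutamate. Mice generally show strong preferences for single amino acids at higher concentrations, and a faint independent taste should be harder still to notice against this background. The colleague's mechanism is possible, but probably too weak. Modulation of the response to tastants already present fits better.

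A 48-hour test also allows learning from effects after ingestion. However, drinking roughly 10 mL daily supplies only about 1.3 mg of ornithine, which is tiny beside the amino acids in chow and unlikely to be rewarding.

The result therefore supports ornithine improving the soup's palatability, most likely by enhancing its existing taste, although preference alone does not establish the mechanism. Offering 1 mM ornithine in water against plain water would answer the colleague directly, and little or no preference is the likeliest outcome.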